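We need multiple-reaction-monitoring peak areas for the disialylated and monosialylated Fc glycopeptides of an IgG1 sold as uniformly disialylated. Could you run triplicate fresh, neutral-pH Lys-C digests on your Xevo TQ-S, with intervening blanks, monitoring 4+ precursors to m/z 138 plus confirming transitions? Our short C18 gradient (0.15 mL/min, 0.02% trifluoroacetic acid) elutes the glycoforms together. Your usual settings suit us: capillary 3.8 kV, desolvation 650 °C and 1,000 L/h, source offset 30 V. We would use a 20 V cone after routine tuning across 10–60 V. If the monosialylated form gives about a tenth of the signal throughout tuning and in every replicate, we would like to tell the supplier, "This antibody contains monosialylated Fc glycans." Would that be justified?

Let's start with a molecule that really is disialylated and see whether it could end up in the monosialylated channel. A fresh digest at neutral pH gives it little chance to lose sialic acid, and a short run in 0.02% trifluoroacetic acid should remove very little. The blanks cover carryover. One sialic acid separates the 4+ precursors by about 73 m/z units, so the quadrupole will distinguish them easily. The m/z 138 fragment is common to both, but the confirming transitions should establish which ion was selected.

They can't establish when that ion lost its sialic acid, though. The glycoforms elute together, so anything made in the source appears at the same retention time as the real thing. The obvious route is collisional fragmentation around the cone. That should increase with voltage, so a steady tenth from 10 to 60 V would argue fairly well against the cone being responsible.

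But before reaching the cone, our molecule sits in a droplet sprayed at 3.8 kV into gas heated to a nominal 650 °C. The droplet is much cooler than that, but it is acidic and becomes more concentrated as it evaporates, and sialic acid linkages are sensitive to both acid and heat. Loss there would give an ordinary monosialylated glycopeptide with all the right transitions. Those conditions stay fixed during cone tuning, as does the source offset, so the converted fraction could be the same at every voltage and in every replicate. I don't know that it would reach a tenth, but nothing here excludes that.

So a real minor glycoform and a product of the spray could give identical results. Separating them before ionization would settle it, because a real monosialylated form would have its own retention time, while one made in the source would track the disialylated peak.

The sentence wouldn't yet be justified. I'd run these digests with a separation that resolves the two glycoforms, such as HILIC, and write to the supplier only if a separate monosialylated peak appears.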